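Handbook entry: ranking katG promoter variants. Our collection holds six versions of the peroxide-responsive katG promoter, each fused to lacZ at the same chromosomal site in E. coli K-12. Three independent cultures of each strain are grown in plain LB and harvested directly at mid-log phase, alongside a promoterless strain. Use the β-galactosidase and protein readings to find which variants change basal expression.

1. Check what the cells encountered. Added oxidants can damage LacZ and hide induction unequally, which calls for mRNA measurements. These cultures saw only LB, so enzyme activity is a suitable readout.
2. Divide activity by protein, because extracts differ in concentration.
3. Subtract the promoterless strain's specific activity to remove background.
4. Divide each variant's value by the wild-type promoter's value to put them on one scale.
5. Rank the variants and report the scatter between cultures, since small differences may be noise.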